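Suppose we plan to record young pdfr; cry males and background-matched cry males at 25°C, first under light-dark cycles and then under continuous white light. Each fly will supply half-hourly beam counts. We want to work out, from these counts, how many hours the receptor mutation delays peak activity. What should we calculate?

Each peak is recorded at some intensity I. Call the groups' circular mean peaks M(I) for double mutants and C(I) for controls. Since time wraps, the delay is

D(I) = ((M(I) − C(I) + 12) mod 24) − 12.

From 30 to 1,000 lux, C barely changes while M comes about five hours earlier. D therefore drops from roughly six hours to very little, and no single value describes the mutation.

So measure several intensities at the tubes, fit individual cosine peaks on day two before rhythms fade, and report D per intensity wherever peaks cluster.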